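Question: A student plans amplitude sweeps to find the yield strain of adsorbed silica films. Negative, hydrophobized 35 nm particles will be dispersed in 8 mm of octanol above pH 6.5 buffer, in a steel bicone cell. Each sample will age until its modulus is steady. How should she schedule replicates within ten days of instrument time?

Model answer: The schedule relies on a signal that merges a structure with adjacent material, which exaggerates incorporation. Proteins selected for binding cultured cells, for instance, may really bind the surrounding matrix. Here, settled silica would count as film, so she could spend days waiting and then measure a sediment's yield strain.

Although repelled by the interface, these particles can settle and raise the modulus without a plateau, probably because dissolved water destabilizes them. Presaturation may worsen this.

Before booking, she should track haze and supernatant concentration in dry, partly wet and saturated octanol, and dry octanol over buffer, 8 mm deep in steel, for the longest intended run. She should also check adsorption by pendant drop against a blank. If adsorption is supported and water promotes settling, each replicate should start dry and end at one fixed age before appreciable deposition.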